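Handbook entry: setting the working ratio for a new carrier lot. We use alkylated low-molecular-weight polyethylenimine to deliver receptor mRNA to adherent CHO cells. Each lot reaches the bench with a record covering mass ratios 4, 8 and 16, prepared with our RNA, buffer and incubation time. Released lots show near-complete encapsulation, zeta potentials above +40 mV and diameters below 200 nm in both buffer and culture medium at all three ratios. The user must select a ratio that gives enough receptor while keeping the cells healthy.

Encapsulation and zeta potential describe binding and charge, and neither shows that particles are dispersed. This matters when a lipid-modified carrier forms micron-sized aggregates at a low ratio, which can make that ratio the most toxic. Our released lots stay below 200 nm at every listed ratio under working conditions, so ordinary titration applies.

1. Prepare the three ratios with the recorded buffer and timing, because those are the conditions that the size measurements cover.
2. Give every well the same RNA dose, so that differences reflect the amount of polymer. Include untreated and polymer-only wells to establish baseline survival and the carrier's own toxicity.
3. Measure viability and receptor function at the normal assay time. Expect any toxicity to grow with the ratio, because more polymer remains free once binding is complete.
4. Adopt the lowest ratio that gives sufficient function and acceptable viability, since further polymer adds risk without being needed for dispersion. No comparison of mixing pH is required, as there are no aggregates to investigate.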